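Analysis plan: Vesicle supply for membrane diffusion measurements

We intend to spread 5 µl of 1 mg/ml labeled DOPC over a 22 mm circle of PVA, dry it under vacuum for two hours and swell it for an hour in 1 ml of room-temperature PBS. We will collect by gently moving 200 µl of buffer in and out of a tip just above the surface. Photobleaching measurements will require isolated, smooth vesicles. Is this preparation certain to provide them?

We can expect it to, although not every vesicle will be usable. In PBS, DOPC swells on PVA into a crowded layer of attached hemispheres. Tapping detaches dense clusters, and brief sonication increases defects. Gentle pipetting over a small lipid load yields free vesicles of about 10–100 µm without visible defects. Our lipid, buffer and temperature are all within the conditions where this holds.

Less certain is how much the small load contributes by itself, and 5 µl is a working amount rather than a proven optimum. We will therefore not treat leftover clusters as a reason to use still less lipid, which might only reduce the yield.

Each film will be viewed under fluorescence before harvest. After transfer with a cut tip to a chamber coated with 3 mg/ml beta-casein, we will score vesicles as single, clustered or defective and report all three counts. Internal tubules, attached debris and unusually strong fluctuations will count as defects. We will proceed with the preparation as written and measure diffusion on the clean, single vesicles.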